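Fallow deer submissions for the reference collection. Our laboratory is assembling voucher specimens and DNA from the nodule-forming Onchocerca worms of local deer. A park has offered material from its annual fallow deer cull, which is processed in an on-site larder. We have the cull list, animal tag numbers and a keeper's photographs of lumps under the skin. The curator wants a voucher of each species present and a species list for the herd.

Most people would ask for the discarded hides, which are easy to obtain. In red deer, however, that collects O. jakutensis and tends to leave O. flexuosa behind in the back-muscle fascia. Fallow deer may differ in both their parasites and how their tissues separate, so check directly.

1. Attend skinning, because later trimming can remove nodules with the fascia.
2. Include animals without obvious lumps, since choosing by appearance favours conspicuous infections.
3. Give hide and carcass one number, so mixed infections can be recognised.
4. Search the inner hide and the carcass fascia, particularly from shoulder blades to sacrum and over the thighs. This is the essential step, because bench work cannot recover an uncollected species.
5. Label nodules by surface and region, and mark inaccessible surfaces as unexamined, so gaps never become negatives.
6. Combine morphology with nd5 or cox1 sequencing, because position does not establish identity.
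7. Compare species across surfaces to learn what hides miss in this host. If only hides arrive, label the herd's list as potentially incomplete.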